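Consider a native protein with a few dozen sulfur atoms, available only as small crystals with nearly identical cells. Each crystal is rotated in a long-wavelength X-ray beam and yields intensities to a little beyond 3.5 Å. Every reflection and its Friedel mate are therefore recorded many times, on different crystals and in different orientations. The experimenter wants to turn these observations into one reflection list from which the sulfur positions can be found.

Merge everything with phenix.scale_and_merge, Friedel mates separate, before discarding crystals or collecting more. Write each conventionally scaled amplitude as F(1 + e) + noise, where e is residual scale error. Then

ΔF(observed) ≈ ΔF(true) + F(e₊ − e₋) + noise.

Averaging shrinks noise, but systematic error persists. Because ΔF(true) is about 0.01F, a 1% mismatch rivals the signal. Local scaling reduces that mismatch, while anomalous weighting limits the influence of discordant data sets. The remaining noise still calls for multiplicity in the hundreds. Evidence for the gain is limited, so compare half-set anomalous correlations between merging programs.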